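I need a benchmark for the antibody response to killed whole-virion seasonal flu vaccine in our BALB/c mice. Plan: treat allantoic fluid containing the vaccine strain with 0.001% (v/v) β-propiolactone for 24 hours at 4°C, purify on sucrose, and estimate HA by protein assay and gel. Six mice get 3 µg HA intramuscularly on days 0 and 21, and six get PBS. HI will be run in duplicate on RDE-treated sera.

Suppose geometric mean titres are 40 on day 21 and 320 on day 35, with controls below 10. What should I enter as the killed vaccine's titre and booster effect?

I shouldn't enter these as killed-vaccine values yet. The titres are 40 after priming and 320 after boosting, an eightfold rise, but they belong to a preparation that probably still contains live virus.

The problem is the β-propiolactone concentration. Influenza inactivation normally uses roughly 0.05–0.1%, so 0.001% is some 50 to 100 times too low. The reagent is also consumed by hydrolysis and by reaction with other material in allantoic fluid, so 24 hours in the cold can't be assumed to make up the shortfall. Sucrose purification collects infectious and inactivated particles together, and neither the protein assay nor the gel distinguishes them.

Seasonal influenza replicates poorly in mouse muscle, so the mice could look well and the titres might turn out close to those from a properly killed preparation. However, infectious particles can enter cells, make fresh antigen and alter innate stimulation even without spreading. These data can't show how much that contributed. The negative PBS controls establish only that the injected material caused the response.

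I'll first check whether 0.001% is a transcription error, and handle the material as infectious meanwhile. If it is correct, I'll remake the batch using a validated inactivation procedure, confirm that no virus grows over two or three blind passages in eggs or MDCK cells, and repeat the immunization. Any existing numbers go down as "inactivation unverified", and the repeat supplies the benchmark.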